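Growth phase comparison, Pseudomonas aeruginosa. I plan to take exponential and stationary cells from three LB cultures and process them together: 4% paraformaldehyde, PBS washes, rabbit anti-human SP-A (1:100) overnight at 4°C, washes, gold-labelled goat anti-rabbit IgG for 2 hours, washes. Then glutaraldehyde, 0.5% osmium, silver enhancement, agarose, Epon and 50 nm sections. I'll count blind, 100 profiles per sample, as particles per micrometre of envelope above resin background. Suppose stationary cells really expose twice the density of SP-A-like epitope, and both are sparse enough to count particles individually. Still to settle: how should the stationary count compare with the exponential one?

Because you label before embedding, the antibodies meet whole cell surfaces, and each section then samples a strip of envelope. One micrometre in a 50 nm section represents about 0.05 square micrometres in either growth phase, so the smaller size of stationary cells largely drops out. As a rough illustration, 20 particles per square micrometre would give one per micrometre, or about 300 across 100 profiles, against 600 at twice the density. That difference is easily resolved.

The ratio could be compressed if a reagent ran out, particularly in a denser stationary suspension. Roughly, a billion cells with 100 sites each offer 10^11 sites, whereas a millilitre of diluted primary holds some 10^13 IgG molecules or more, of which a fraction is specific. The gold conjugate usually has less margin, so use similar, modest pellets. With sparse labelling, neither depletion nor crowding is likely, and incomplete binding in two hours should cost both samples about the same fraction.

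I also wondered about the secondary sticking directly to the bacteria, since subtracting resin background would not remove that. Sticking equal to the true exponential signal would turn 2 into 1.5, whereas sticking at a tenth of it would give 1.9. Pseudomonas lacks staphylococcal protein A, and a blocked, washed goat conjugate should be nearer the second case. An aliquot without primary would show the size of that contribution.

You should expect the stationary count to be about twice the exponential count per micrometre of envelope, perhaps slightly less if there is some nonspecific binding. Losses during labelling and silver enhancement should be shared by samples processed together, lowering the absolute counts while preserving the ratio.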